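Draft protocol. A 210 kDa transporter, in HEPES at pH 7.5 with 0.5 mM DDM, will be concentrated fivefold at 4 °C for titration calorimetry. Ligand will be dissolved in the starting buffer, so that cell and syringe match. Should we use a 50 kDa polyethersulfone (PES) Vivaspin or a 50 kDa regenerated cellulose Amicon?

Comments. Only one of two supposedly matched solutions meets a filter. Filters with equal ratings can treat an additive differently, so a step aimed at one component may shift another. Here, accumulated detergent could add heats of dilution that get credited to binding.

Micelle mass against cutoff does not predict retention, which depends on device and starting concentration. Dilute DDM, despite its 70 kDa micelles, passes 50 kDa PES essentially freely, but roughly triples over this spin in 50 kDa cellulose or 30 kDa PES. The reason is unknown.

1. Choose the 50 kDa Vivaspin.
2. Spin buffer alone identically, and assay DDM in feed, retentate and filtrate. The amounts should balance, with the retentate near 0.5 mM.
3. Assay the real sample too, allowing for bound detergent, because abundant protein may increase retention.
4. Match the ligand solution to the free DDM.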